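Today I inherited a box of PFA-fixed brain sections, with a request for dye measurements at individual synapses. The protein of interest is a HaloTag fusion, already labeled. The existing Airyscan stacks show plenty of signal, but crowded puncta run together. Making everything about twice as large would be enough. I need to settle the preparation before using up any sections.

What stands out is that brightness is my measurement, and only the protein will tie the dye to a gel. If I digest or denature it as standard expansion protocols do, I may wash away some of what I am measuring. At twofold, I can drop that step entirely.

I will anchor lightly, with an hour in 0.033 mg/ml acryloyl-X in PBS. My monomer mix, also in PBS, will be acrylamide at 2.7 M, sodium acrylate at 0.2 M, bis-acrylamide at 0.2 mg/ml, APS and TEMED at 2 mg/ml apiece, and 4-hydroxy-TEMPO at 20 µg/ml. Sections get 30 minutes shaking on ice, an hour at 37°C, a trim and three hour-long baths of pure water.

My instinct is to curb swelling with PBS, but this combination levels off around twofold anyway, so salt would just cost resolution.

Water has not worked for every lab, and nobody has isolated why. I will keep the recipe together and pilot one section, checking cracks, landmark distances and background-subtracted signal summed over matched regions. Voxels about eightfold dimmer would simply reflect dilution.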